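A quick look at chilled mouse macrophages suggests that those staining brightest for the fat transporter CD36 will take up most fat. In fact, a dimmer subset from the abdomen takes up more. It possibly holds transporter inside and brings it out when warm, so the surface tells only part of the story.

Searches for the metabolite that carries a drug's effect can go similarly astray. The active molecule may become scarcer inside treated cells, possibly through export, and be dropped from a list of increases. Both readings sample one side of a boundary across which material can move.

Exercise

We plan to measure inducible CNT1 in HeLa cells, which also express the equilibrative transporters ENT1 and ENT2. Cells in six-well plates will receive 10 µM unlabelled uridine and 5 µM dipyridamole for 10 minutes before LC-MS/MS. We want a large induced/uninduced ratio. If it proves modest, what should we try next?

Solution

This assay also samples one side of a boundary, and changes the traffic across it. Easy departure makes a pool look poorly supplied, whereas obstructed departure flatters it. Cellular uridine corresponds to surface CD36 or the intracellular metabolite, but here we obstruct the movement ourselves. Dipyridamole might hold uridine in the controls, making good induction look feeble. Because we imposed the change, we can simply relax it.

Try less blockade first. In HEK293 cells expressing CNT3, dipyridamole doubles the induced uridine signal but nearly quadruples the control, whereas 50 nM nitrobenzylthioinosine (NBMPR), which spares ENT2, keeps controls low. Trapping is an untested explanation, and the effect is only a suspicion in HeLa. Compare no inhibitor, 50 nM NBMPR and 5 µM dipyridamole in induced and uninduced wells, each with substrate-free blanks. Retention of endogenous uridine should raise the blank. Keep the best measured ratio, and repeat for each substrate, since gemcitabine escapes the penalty in HEK293.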